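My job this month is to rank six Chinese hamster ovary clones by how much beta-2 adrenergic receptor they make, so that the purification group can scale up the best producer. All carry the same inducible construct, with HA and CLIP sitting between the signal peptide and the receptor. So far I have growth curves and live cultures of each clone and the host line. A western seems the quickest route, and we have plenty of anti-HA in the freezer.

The first thing to do is obtain an anti-SNAP antiserum that recognizes CLIP and make it my primary antibody. On a construct arranged like this, anti-HA can fail to see the mature, N-glycosylated form despite denaturation. I could end up choosing the clone with the biggest backlog of immature protein and discarding the best producer.

I will grow the host line alongside uninduced and induced cultures of each clone. A further culture will get about 6 µM tunicamycin from the start of induction until harvest to block N-glycosylation.

For lysis I need 1% Triton X-100, 0.5% deoxycholate and protease inhibitors. I will clear the extracts, warm them to 60–65 °C in reducing sample buffer without boiling, and load a 4–12% Bis-Tris gel.

Next comes band assignment. Anything also present in the host line is background. The slower band that tunicamycin replaces with a faster one is mature receptor. I must judge this with anti-SNAP/CLIP, since I cannot watch a band vanish using an antibody that never detected it. These clones contain no SNAP fusion to confuse the pattern.

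After subtracting background, I will rank clones by (mature + immature) / loading signal. I will also give the purification group mature / (mature + immature), since equal producers may process the receptor differently.

To check the ranking, I will measure binding-competent receptor in membranes with near-saturating radioligand. A cell-impermeant CLIP substrate would show the surface pool, and bright labeling with only an immature band would suggest that my antibody was missing something.

I cannot assume that our anti-HA has this problem in hamster cells. The evidence is qualitative, covers one construct and one reagent, and offers no conversion factor. Nor can I rely on a glycosidase to rescue detection, because direct masking by glycans is unproven. I will run identical lysates with both antibodies and switch to our freezer stock only if the band patterns match.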